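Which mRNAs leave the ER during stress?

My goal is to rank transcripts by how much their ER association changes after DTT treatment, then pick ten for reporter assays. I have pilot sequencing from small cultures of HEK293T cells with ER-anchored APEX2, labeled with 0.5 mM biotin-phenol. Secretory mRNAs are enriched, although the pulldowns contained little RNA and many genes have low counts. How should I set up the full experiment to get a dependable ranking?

Best answer: Improve capture first, because deeper sequencing cannot restore molecules you never recovered. Probe at 0.5 mM restricts RNA yield. Label stressed cells, untreated cells and matching cytosolic APEX2 controls with 5 mM biotin-aniline for 30 minutes, then 1 mM peroxide for 10 seconds. Expect more RNA with specificity preserved and little toxicity from the probe itself. Avoid 5 mM biotin-phenol, whose extra off-target RNA would contaminate your ranking. Greater yield does not guarantee more detected genes, so check recovery, specificity and coverage in a small run before committing.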